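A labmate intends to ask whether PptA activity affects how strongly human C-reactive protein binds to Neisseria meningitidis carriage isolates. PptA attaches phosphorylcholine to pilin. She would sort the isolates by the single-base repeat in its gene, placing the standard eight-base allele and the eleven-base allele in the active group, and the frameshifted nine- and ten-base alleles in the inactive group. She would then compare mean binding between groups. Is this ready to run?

The grouping needs one correction. In N. meningitidis, the eleven-base allele keeps its reading frame but puts no detectable phosphorylcholine on pilin, whereas the eight-base allele does modify it. Her active group would therefore include isolates lacking the very modification she is studying. If that modification affects binding, including them would tend to shrink the difference between groups. She should keep only the eight-base isolates as ON, move the eleven-base isolates in with nine and ten as OFF, and run the comparison using those labels.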